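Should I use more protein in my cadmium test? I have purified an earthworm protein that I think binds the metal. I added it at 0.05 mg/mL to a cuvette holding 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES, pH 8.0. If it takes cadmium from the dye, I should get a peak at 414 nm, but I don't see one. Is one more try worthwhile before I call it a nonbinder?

Raising the protein concentration is the usual response, but it is likely to make matters worse. Proteins can bind freed TPPS and shift it toward 432 nm, where it resembles the cadmium complex, so your result is inconclusive.

Repeat with 0.1% SDS, added after the complex forms, to suppress that interaction. Look for 414 nm rising and 432 nm falling against a protein-free blank. Check that EDTA gives the 414 nm peak with your protein present. SDS may disrupt some binders, so verify an important negative by detergent-free calorimetry.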